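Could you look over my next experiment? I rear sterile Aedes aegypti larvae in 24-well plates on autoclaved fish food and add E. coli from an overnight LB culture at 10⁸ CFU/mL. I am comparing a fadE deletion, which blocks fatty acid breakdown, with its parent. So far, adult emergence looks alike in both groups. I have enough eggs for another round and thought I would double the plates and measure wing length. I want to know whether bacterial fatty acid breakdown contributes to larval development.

Spend those eggs on a lower inoculum first. At 10⁸ CFU/mL, the broth-grown cells probably deliver nutrients that bacteria would otherwise have to make from the fish food. Extra plates and wing measurements leave that supply in place. A small inoculum must build its biomass from the diet, and a mutant that looked normal may then lose a third to a half of its adults.

1. Run the mutant and its isogenic parent at about 10³ and 10⁸ CFU/mL in the same experiment. Wash the cells, verify both doses by plating, give equal food and include uninoculated wells.
2. Make sure the parent reliably produces adults at 10³. Otherwise, titrate upwards and use the lowest dose that works.
3. House sterile first instars individually, aiming for five independent replicates. Record adults, stalled larvae and deaths daily for 14 days.
4. Count viable bacteria in the water over time and in fourth instars from spare wells. The low-dose counts matter most, because normal colonisation at one dose does not guarantee it at another.
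5. Fit a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`. Compare mutant with parent within each dose, correcting for multiple comparisons.

If the mutant gives fewer adults at the low dose while proliferating and colonising normally, that points to a metabolic contribution. Recovery at the high dose indicates that your usual inoculum hid it. Confirm this by complementing fadE. If bacterial counts fall too, the larvae may simply have too few bacteria.

Call the pathway dispensable only if the low-dose confidence interval excludes a meaningful loss, and state the dose and diet. The evidence for this masking is limited to fatty acid degradation in your host on fish food. Its mechanism is inferred and its threshold dose is unknown, so keep both doses in the design.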